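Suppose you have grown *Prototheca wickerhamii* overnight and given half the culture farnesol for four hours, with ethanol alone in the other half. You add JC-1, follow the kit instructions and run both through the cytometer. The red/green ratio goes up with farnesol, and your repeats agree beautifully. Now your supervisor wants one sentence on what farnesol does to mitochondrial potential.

Most of you would write "hyperpolarization", yet in this organism even CCCP, which should abolish the potential, can push that ratio up. We don't know how widely this happens, so stain your own CCCP tube alongside. Subtract background and compare its ratio with vehicle. Did it clearly fall? Then the usual reading stands provisionally, until a second validated probe confirms it. Was it flat, higher or never run? Then tell your supervisor that farnesol raised the ratio and may perturb mitochondria, but that you cannot say whether potential rose, fell or changed at all.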